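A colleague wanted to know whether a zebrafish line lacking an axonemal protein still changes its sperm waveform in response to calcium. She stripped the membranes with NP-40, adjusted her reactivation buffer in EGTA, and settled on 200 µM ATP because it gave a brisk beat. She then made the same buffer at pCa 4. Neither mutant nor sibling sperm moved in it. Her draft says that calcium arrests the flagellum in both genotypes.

That conclusion is premature, and she should lower the ATP first. In demembranated zebrafish sperm, more ATP speeds the beat but lets fewer cells reactivate, especially in calcium. At pCa 4, 150–200 µM can stop them all while some still beat in EGTA. Her moving control therefore does not validate the recipe.

She should test 50, 100, 150 and 200 µM ATP in both 0.1 mM EGTA and 0.1 mM CaCl₂, holding ADP at 50 µM to reduce variation in frequency. For each mixture, she should score the fraction beating separately from how fast they beat. The level to keep is the one with the most steadily beating cells in calcium, probably near 50 µM. She should accept the slower beat and use that level for both genotypes in both buffers.

Normal siblings should then beat almost symmetrically in EGTA, and more slowly and asymmetrically in calcium. The ATP cutoff rests on limited evidence and its mechanism is unknown, so her own titration should decide the final recipe.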